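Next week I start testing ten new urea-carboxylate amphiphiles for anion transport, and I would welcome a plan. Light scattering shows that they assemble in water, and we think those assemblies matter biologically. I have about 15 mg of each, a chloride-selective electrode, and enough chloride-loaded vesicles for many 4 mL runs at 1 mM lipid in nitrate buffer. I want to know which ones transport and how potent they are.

The natural choice is to dissolve them in water to preserve the assemblies, but that risks false negatives. Such salts can give no significant efflux from water despite being active from DMSO.

Make your primary stocks in neat DMSO, all at 5 mM, and dose the stirring suspension with no intermediate dilution. The aliquot equals (mol%/100) × lipid concentration × suspension volume / stock concentration, so your starting dose of 10 mol% takes 80 µL. Work upward by volume, because half-release may need more than 15 mol%. Leakage in volume-matched DMSO controls sets the ceiling. A Hill fit of corrected efflux at 270 seconds then gives the dose for 50% release.

This default rests on one compound family, and experience elsewhere varies. Even aggregated stocks in 95:5 water/ethanol can equal DMSO in a pH-gradient assay, and the discrepancy has no established cause. Since the assemblies interest you, repeat several compounds from that mixture and from water, keeping dose and vesicle batch the same. Label every potency with its stock solvent and concentration.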